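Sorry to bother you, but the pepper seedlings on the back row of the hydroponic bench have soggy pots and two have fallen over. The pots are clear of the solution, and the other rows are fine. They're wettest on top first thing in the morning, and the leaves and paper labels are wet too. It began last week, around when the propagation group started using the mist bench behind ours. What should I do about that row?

Move that row out of reach of the mist bench today, because drifting mist is almost certainly the cause. Wet leaves and labels mean the water is coming from above, and the timing and position both fit. Give the pots somewhere warm with gentle airflow, let them drain, and hold off any hand watering until the surface dries.

Look at the two fallen seedlings where the stem meets the medium. A pinched, brown or water-soaked base suggests damping off, so bin those with their medium and wash your hands. If the stems are firm, prop them up and they may recover. Keep the row separate for a week, on its own solution if possible, and check the other rows for soft brown roots, as disease can spread through a shared tank.

To confirm the source, leave dry paper towel at the back and front of the bench overnight. If only the back gets wet, show the propagation group and ask about redirecting the nozzles, hanging a plastic screen and checking whether the mist needs to run at night. If it still gets wet with a screen up, look overhead for dripping condensation.

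Rewrite the labels in pencil on plastic while you can still read them. And it's no bother, as this is well worth catching early.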